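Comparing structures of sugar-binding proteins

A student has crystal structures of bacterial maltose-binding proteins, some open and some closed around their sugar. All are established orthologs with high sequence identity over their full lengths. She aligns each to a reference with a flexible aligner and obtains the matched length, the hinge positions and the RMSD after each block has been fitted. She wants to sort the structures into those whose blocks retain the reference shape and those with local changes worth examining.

The right RMSD depends on what must be distinguished. When a collection may contain unrelated proteins and the aim is to recognize homologs, moving blocks independently is a hazard. It brings unrelated structures into close agreement too, so the matches should be rescored with one rigid superposition of the original coordinates.

Here every protein is an established ortholog. There are no decoys to reject, and the question concerns local shape. The ordinary flexible RMSD suits that question, whereas a single rigid fit would largely report how far each cleft had closed. The student can proceed in the usual way.

First, confirm that all alignments used the same reference and settings. Allowing extra hinges tends to lower RMSD, so record the number of blocks beside each value.

Second, check coverage. A low RMSD may conceal an altered loop that was left unmatched. List the unaligned segments, and distinguish those that differ from those missing in the crystal model.

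Third, view the hinges. Breaks near the connections between the lobes are consistent with opening and closing. A break inside a lobe deserves attention because it may itself mark a local change.

Fourth, rank structures of comparable coverage and block count by the reported RMSD. This equals √(Σdᵢ²/N), where dᵢ is the distance between matched Cα atoms after block fitting and N is the number of matches.

Fifth, plot dᵢ along the chain, since an average can hide a short displaced stretch. If independent structures of the reference protein exist, use their differences as a guide to ordinary variation.

Finally, examine stretches that exceed this background, checking electron density, B factors and crystal contacts before offering a biological explanation. Structures with nearly complete coverage and uniformly small deviations belong in the conserved group. The others go forward for closer study, with the flexible superpositions serving as illustrations.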